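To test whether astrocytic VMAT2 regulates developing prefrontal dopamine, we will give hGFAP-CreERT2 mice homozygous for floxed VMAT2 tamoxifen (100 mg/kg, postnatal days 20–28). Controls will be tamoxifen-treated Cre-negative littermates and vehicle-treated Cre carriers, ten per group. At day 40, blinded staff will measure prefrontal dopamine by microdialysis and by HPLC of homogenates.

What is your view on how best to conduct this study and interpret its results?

The attribution depends on where recombination happens, since deleting VMAT2 in dopamine neurons would itself lower prefrontal dopamine. That is a serious concern with constitutive hGFAP-Cre, which is active in embryonic radial glia and marks their neuronal descendants. Your CreERT2 is induced at days 20–28, long after midbrain dopamine neurons have been born, and those neurons do not appreciably express GFAP. The postnatal stem cells that will recombine mainly supply the olfactory bulb and dentate gyrus. A misleading result would need appreciable ectopic recombination in the mesocortical neurons, which is unlikely. Your vehicle-treated carriers also cover tamoxifen-independent leak, while the Cre-negative littermates cover tamoxifen's own effects.

The two measurements could also disagree without either being wrong. Homogenate dopamine mostly reflects stores in axon terminals, whereas dialysate reflects the extracellular balance of release, uptake and metabolism. Astrocytes could shift that balance considerably while barely changing tissue content, so an unchanged homogenate should not count against the hypothesis.

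I would run the study as designed, with extracellular dopamine as the primary outcome. Use separate hemispheres or animals for homogenates to avoid probe damage, and measure DOPAC and HVA in the same runs. Confirm deletion in prefrontal astrocytes, since inducible recombination is mosaic and a null result depends on its efficiency. Staining for VMAT2 in tyrosine hydroxylase-positive midbrain neurons is an easy way to document their sparing.

A difference from both control groups would support regulation of prefrontal dopamine by astrocytic VMAT2 during this juvenile period. If VMAT2 normally shelters dopamine taken up by astrocytes from monoamine oxidase, I would expect lower extracellular dopamine and higher metabolite-to-dopamine ratios, with a smaller change in tissue content. Because the deletion reaches astrocytes throughout the brain, assigning the effect specifically to prefrontal astrocytes would take a local deletion or rescue.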